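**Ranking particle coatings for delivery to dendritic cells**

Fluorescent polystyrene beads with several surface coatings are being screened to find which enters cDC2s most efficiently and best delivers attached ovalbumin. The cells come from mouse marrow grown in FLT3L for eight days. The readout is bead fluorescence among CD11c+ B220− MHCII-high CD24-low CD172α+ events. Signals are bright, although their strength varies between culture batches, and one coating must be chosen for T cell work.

**Remedy.** Add CD115 and CX3CR1 to the panel, and rank the coatings on cells negative for both. These are the functional cDC2s.

**Likely cause.** The original gate also holds double-positive DC-lineage precursors, sometimes half its events or more. They engulf far more beads than cDC2s but are weak stimulators of naive T cells. Pooled fluorescence can therefore follow precursor abundance and favour a coating that reaches the wrong cells. Tightening the MHCII gate or checking Zbtb46 will not resolve this, because precursors express both.

**Procedure.**

1. Incubate parallel samples with each bead type for one hour at 37°C and 4°C. The cold sample estimates surface sticking.
2. Chill the cells to preserve CD115. Stain with the original five antibodies, a viability dye, CD115, CX3CR1 and CD83, avoiding the bead channel.
3. Select live singlets and draw the original gate. Place CD115 and CX3CR1 boundaries with fluorescence-minus-one tubes.
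4. Record frequency and bead signal separately for precursors, immature cDC2s (double-negative, CD83−) and mature cDC2s (double-negative, CD83+).
5. Confirm function with a soluble antigen control. Pulse a culture with 100 µg/mL ovalbumin for 30 minutes, wash, sort, and plate graded numbers of each fraction with 25,000 naive OT-II cells for three to five days. Monitor survival, as precursor death may contribute to a weak response. Then test the shortlisted beads.

**Signs of success.** The cDC2s should take up relatively little, prime well and form clusters with dendrites overnight. A drop in bead signal after regating is expected.

**Cautions.** Overnight exposure to LPS, CpG or poly(I:C) shifts cultures away from precursors and towards mature cDC2s, so tabulate composition for every formulation. Label older measurements as coming from "cDC2-gated cells". Precursor abundance is known from only one laboratory's C57BL/6 cultures and should be checked in each batch. Do not apply this exclusion untested to human or tissue samples.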